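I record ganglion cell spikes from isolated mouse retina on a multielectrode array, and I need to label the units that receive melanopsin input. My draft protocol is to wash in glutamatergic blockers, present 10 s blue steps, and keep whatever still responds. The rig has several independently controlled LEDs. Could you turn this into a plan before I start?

Blockade alone will find roughly a third of candidates, probably mostly M1 cells, because weak melanopsin currents may not trigger spikes unaided. Add a second classifier before the drugs. Interleave 10 s melanopsin-high and melanopsin-low steps, matched for both cone opsins and both saturating rods. Pass units with greater late firing to the high spectrum (p < 0.0025) and no equivalent onset increase. Then run blockade and accept units passing either test, since the two groups barely overlap. Results vary between labs, so check your false-positive rate in melanopsin knockouts.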